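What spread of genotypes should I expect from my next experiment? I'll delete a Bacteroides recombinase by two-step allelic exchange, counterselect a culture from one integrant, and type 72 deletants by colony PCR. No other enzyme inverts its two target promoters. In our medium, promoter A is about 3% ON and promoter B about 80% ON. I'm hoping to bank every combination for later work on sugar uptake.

You might worry about the promoters continuing to flip afterwards, but with no other enzyme acting on them they should stay put. Notice, though, that your procedure removes the source of variation without ever redistributing the states. Clones made that way record the odds in their ancestors, and close relatives often record the very same outcome.

If the promoters and the colonies were all independent, you would average about 56 with only B ON, 14 with neither, two with both, and fewer than one with only A. As yours come from a single integrant, the spread may be much narrower, and 72 identical colonies would not surprise me. That would leave your bank incomplete, while telling you nothing about the fitness of the missing types.

So expect deletants in the dominant orientations, and keep one as a starting strain. Clone the recombinase with a working promoter into a replicating shuttle plasmid, move it in, and grow under selection. The plasmid-borne enzyme can remove the wild type's skew, possibly because it is more abundant, but don't count on four equal classes. Wait until PCR shows both orientations of A and B clearly. Then passage several cultures without antibiotic and pick sensitive clones, whose promoters should be locked afresh. Typing about 30 gives a 95% chance of finding a combination present at 10%. Bank several isolates of each after confirming that the plasmid and recombinase gene are gone.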